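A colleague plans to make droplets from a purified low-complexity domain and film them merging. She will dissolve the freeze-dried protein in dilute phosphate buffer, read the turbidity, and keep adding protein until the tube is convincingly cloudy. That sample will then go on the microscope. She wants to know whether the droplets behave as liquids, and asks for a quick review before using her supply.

The microscope needs to come earlier. Her plan assumes that cloudiness and droplet size keep rising with concentration, and there is a known exception. When the His-tagged TDP-43 low-complexity domain is dissolved from powder into 10 mM phosphate at nominal pH 6.0, droplets are several micrometers wide and fuse at 40 μM. At 100 μM they are smaller than a micrometer and do not fuse, and 200 μM looks about as clear as 20 μM. A clear tube can therefore hold too much protein.

Her domain may behave differently, which a short series will reveal. She should find the lowest concentration that gives droplets and prepare fresh samples in twofold steps above it. She should match their final pH, measured with a microelectrode, and film them at the same age, noting droplet diameters and whether contacts end in fusion. Any clear or nonfusing sample calls for a look at a more dilute one before more powder is spent.

I recommend replacing the top-ups with this series and using the concentration that gives sizable, readily fusing droplets.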